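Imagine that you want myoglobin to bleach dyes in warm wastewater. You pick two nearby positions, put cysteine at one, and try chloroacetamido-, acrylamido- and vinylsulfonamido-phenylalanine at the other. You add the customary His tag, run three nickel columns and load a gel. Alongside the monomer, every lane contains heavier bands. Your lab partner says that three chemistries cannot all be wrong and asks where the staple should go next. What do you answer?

The amount of oligomer on a gel depends on how the protein was prepared as well as where its reactive groups sit. Your three samples share a tag and a nickel column, and that combination can give linked chains with any of these electrophiles, even at an excellent site.

So tell your partner to keep the positions and delete the tag from the gene. Clipping it off later may be too late. Break the cells in low-salt phosphate at pH 6, bind the myoglobin to a cation exchanger, and raise the salt to elute it, watching for truncated chains. Then give it a night at about pH 8.5. Why change the pH? Acid keeps cysteine mostly protonated during purification, while mild base supplies the thiolate that closes the staple.

Now run your gel beside the unstapled parent, and follow up with stability and bleaching assays. I should warn you that this advice comes from limited experience with myoglobin, and nobody has disentangled tag, resin and buffer. Running both routes together will tell you whether it helps your protein.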